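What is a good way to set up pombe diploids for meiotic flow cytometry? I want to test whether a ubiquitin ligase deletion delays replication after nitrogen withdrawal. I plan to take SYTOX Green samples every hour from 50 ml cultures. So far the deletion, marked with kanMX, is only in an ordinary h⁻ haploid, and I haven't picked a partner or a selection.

Best answer: Think about what your selection will actually enforce. Cells keep whatever is needed to grow on the plate, but other traits can drift, and if the assay depends on one of those, a histogram blends cells with quite different capacities.

The customary route is to cross to an h⁺ strain with a complementing ade6 allele. That enforces diploidy, while meiosis also requires expression of both mating types. Some of the resulting cells express only one, and some mate, probably because mat1 can still switch. The former should remain at 2C and could give you a spurious delay. The latter add high-DNA events that could hide a real one.

Move your deletion into prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch. Have natMX linked to one mat1 allele and hphMX to the other. Mate on malt extract, and next day streak on yeast extract with both drugs. Inoculate fresh colonies at OD600 0.025 in minimal sporulation medium with nitrogen but no amino acids. Grow to 0.3–0.5, wash three times without nitrogen, and resuspend at 0.5.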